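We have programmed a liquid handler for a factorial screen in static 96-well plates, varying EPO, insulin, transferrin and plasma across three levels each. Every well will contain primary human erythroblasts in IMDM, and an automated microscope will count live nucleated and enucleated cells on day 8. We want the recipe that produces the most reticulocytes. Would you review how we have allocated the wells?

Enucleation counts reflect the basal medium as well as whatever is added to it. IMDM can hold the day 8 rate to roughly half of what the same cells reach in human plasma-like medium (HPLM), and can leave fewer cells too. Even 10% plasma does not close the gap. Since your design never varies the base, it could miss the largest available gain.

Spend the first plates on IMDM versus HPLM, pairing them within a minimum of three donors. Use one seeding density and one supplement mix: 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Schedule medium exchanges for days 3 and 6. The HPLM advantage is not widely replicated, and these plates will show whether it holds in your format.

Rank wells by live enucleated cells per erythroblast dispensed, making sure the software rejects free nuclei. Then run a smaller screen in the winning base. In HPLM with serum, leave out insulin and heparin. Any serum-free wells will need a cholesterol source, such as 10 µg/mL low-density lipoprotein.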